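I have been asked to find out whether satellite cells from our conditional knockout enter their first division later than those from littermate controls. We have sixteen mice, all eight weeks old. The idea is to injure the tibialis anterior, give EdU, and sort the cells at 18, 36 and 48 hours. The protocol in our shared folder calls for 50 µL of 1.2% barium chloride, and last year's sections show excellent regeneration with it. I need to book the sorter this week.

Those sections tell me that the muscle recovers, but my measurements will be over before recovery begins. At 50 µL, barium chloride kills most satellite cells by 18 hours and delays division in the rest. I would be looking for a genetic delay on top of one I had caused. The volume effect fades by about day four, so nobody here would have noticed it.

I will give both genotypes 10 µL of the 1.2% solution, under anaesthesia with analgesia, using a microsyringe and withdrawing its 30-gauge needle along the muscle as I inject. Even that will cost about half the cells.

First I need a pilot at 18 and 48 hours, with uninjured mice alongside. Dividing cells per injured muscle by cells per uninjured muscle gives the fraction remaining, and Pax7 sections will distinguish real loss from poor extraction. Since 10 µL is not a proven optimum, I will look for spared patches at several levels and correct my needle placement before adding volume. Every EdU percentage will be reported with its absolute count, because it describes only survivors.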